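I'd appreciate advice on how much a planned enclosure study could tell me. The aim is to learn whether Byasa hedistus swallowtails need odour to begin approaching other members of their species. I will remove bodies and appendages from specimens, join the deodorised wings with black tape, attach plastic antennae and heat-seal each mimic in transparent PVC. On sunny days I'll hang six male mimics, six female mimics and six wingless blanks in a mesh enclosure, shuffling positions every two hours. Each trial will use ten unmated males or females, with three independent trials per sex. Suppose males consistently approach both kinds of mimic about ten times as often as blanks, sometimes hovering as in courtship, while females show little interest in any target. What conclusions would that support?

The design asks whether approach still occurs once the target's odour has been removed. A positive response is informative provided that the mimics are effectively odourless and the attraction comes from the wings.

One concern is that PVC can add gloss and, depending on its additives, absorb ultraviolet light, so the mimics may not look exactly like living butterflies. Such distortion would most plausibly weaken recognition, which would matter if males failed to respond. To explain a tenfold preference, the film would have to create an attraction of its own. Blanks made with the same PVC and tape control for glare, and courtship-like hovering suggests that the wings remain recognisable. Altered reflectance could conceal subtle differences between the sexes, but it is unlikely to overturn the main result.

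Residual scent is another possibility. It would have to survive deodorisation, escape the sealed plastic and guide males to individual targets in a ventilated enclosure, which is unlikely at this effect size. Odour from live companions would not identify which targets carry wings, and shuffling prevents a favoured sunny position from doing so.

The result would therefore support the conclusion that visual cues are sufficient for male Byasa hedistus to begin approaching conspecific-like targets, and sometimes to hover, without odour from the target under these conditions. Body cues and active wingbeats would also be unnecessary for that first step. Similar responses to both mimics would suggest that initial approach is not strongly sex-specific, although they would not prove that males cannot distinguish the sexes visually. The study would not establish species recognition, since no other species' wings are offered, or exclude a role for odour in close-range courtship and mating. The females' indifference would leave their need for odour unresolved, because they may simply not initiate approaches.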